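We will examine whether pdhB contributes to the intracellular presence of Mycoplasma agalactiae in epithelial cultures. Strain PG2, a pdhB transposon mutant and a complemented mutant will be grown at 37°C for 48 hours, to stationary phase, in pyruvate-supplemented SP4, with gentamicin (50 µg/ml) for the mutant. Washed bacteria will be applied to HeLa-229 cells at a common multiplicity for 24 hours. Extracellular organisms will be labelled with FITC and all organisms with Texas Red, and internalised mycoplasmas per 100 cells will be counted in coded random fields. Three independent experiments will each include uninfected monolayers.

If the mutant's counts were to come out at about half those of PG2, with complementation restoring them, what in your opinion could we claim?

A pdhB mutant has impaired pyruvate metabolism and may grow more slowly in broth, so it is natural to ask whether half the intracellular count simply reflects half the inoculum. That would require the strains to be added by culture volume, or on an assumed common titre. Here they are grown to stationary phase, washed and applied at a common multiplicity, so a lower broth yield changes the volume needed while leaving the number of bacteria per cell the same.

The differential labelling separates internalised organisms from those on the surface, coded fields guard against counting bias, and uninfected monolayers establish background. Restoration by complementation ties the difference to pdhB and argues against a polar effect or a second mutation. A count at 24 hours reflects attachment, entry, survival and multiplication together, which suits your question about intracellular presence.

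If the difference is consistent across the three experiments, you could claim that pdhB contributes to the intracellular presence of M. agalactiae in HeLa-229 cells, with its disruption roughly halving the number at 24 hours.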